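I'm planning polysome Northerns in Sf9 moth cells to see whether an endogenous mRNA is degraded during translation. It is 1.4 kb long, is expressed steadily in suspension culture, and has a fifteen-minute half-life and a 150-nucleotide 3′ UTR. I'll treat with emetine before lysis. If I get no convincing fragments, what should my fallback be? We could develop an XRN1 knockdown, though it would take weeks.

Look first at what is flowing into the pathway. An intermediate can be inconspicuous both because it is removed quickly and because its precursor is endlessly restocked. Slowing removal is one way to shift the balance, but interrupting the restocking also does it.

Your cells will be replacing every transcript they destroy, so intact mRNA is likely to dominate. A blot without obvious fragments would be poor evidence against cotranslational decay, and you might spend weeks disabling the very enzyme whose normal behaviour you want to see.

I'd first switch off transcription for about one half-life, then lock the ribosomes with emetine. That should catch the existing messages partway through decay with fewer intact ones around them. Add actinomycin D to 5 µg/mL, wait fifteen minutes, add emetine to 100 µg/mL on top, and harvest after another ten.

These concentrations work in Drosophila S2 cells, and I can't promise that they transfer. Verify that transcription stops and that the polysome absorbance profile holds up. Compare fifteen minutes with seven and with emetine alone, using separate 5′ and 3′ coding-region probes. Expect the fifteen-minute wait to cost about half your full-length signal, and choose among the usable blots by the ratio of shortened, 3′-only RNA to intact RNA in the polysomes.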